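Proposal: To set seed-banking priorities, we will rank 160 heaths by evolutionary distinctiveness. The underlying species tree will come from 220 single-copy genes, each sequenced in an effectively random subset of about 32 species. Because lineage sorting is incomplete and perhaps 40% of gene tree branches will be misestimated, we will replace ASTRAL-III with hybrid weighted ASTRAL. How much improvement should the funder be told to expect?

Review: This paragraph carries a method's usual benefit over to a dataset in which most entries are blank. Such benefits belong to the conditions under which they were established. As coverage falls, they can shrink or even change sign.

Each gene here omits 80% of the species. Hybrid weighted ASTRAL is more accurate than ASTRAL-III at 20–60% random omission, but at 80% it can be less so, even with gene trees about as noisy as these. The reason is unknown, and since the programs also search differently, weighting may not be to blame. The intended upgrade could thus misplace more heaths, making a species with close relatives seem isolated and diverting collecting effort to it. The evidence is too narrow to say how large any loss would be.

Please promise no improvement, and justify the method by the extent and distribution of missing species. Support-weighted ASTRID would be preferred for genes restricted to clades. For these scattered absences, the proposal should retain ASTRAL-III and add Asteroid and unweighted ASTER, with Asteroid expected to be the strongest of the three. Recount coverage after quality control, because ASTRAL-III can become unreliable beyond 90% missing. Then calculate distinctiveness from each tree, and identify any species whose priority depends on a contested clade.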